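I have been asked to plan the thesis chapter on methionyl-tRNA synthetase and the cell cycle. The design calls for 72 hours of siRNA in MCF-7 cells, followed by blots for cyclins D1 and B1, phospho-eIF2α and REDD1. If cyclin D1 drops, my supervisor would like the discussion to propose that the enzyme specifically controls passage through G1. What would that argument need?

The natural first move is to point to unchanged phospho-eIF2α and REDD1 and write that translation is unaffected. I can't rely on that. Both look normal in U2OS cells after three days of glutaminyl-tRNA synthetase depletion, although synthesis is down about 70%, perhaps because GCN2 sees too little uncharged tRNA and REDD1 turnover adjusts. My enzyme and cells need not behave that way, but cyclin D1 is short-lived, so it would matter if they did. Knockdown efficiency won't settle it, since comparable loss of the leucyl enzyme spares synthesis.

What I need most is a two-hour [³⁵S]methionine/cysteine pulse at 72 hours in complete medium with serum. I'll count acid-precipitable label, normalize to protein, subtract a background from cells given 100 µM cycloheximide 30 minutes earlier, and compare with non-targeting siRNA.

If incorporation falls, I can titrate cycloheximide to a similar deficit over three days, with fresh drug and medium daily, blot the cyclins, and check with lactimidomycin. If it holds, I can skip that. I'll book the isotope bench before drafting the discussion.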